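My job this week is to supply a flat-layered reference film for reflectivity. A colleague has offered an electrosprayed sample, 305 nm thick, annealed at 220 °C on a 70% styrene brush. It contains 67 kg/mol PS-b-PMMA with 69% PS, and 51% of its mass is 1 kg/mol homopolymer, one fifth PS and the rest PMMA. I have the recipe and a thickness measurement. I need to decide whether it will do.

Most people would first compare the brush with the 55–60% styrene needed for neutral lamellae, conclude that PS wets it, and accept the film as a flat stack. I cannot rely on that, because the window applies to neat copolymer.

Lamellae do seem likely, as total PS comes to 0.49 × 0.69 + 0.51 × 0.20 = 0.44. The loading favors good order, though such PMMA-rich mixtures are not far from disorder.

However, about 40% of this film is very short PMMA, which probably seeks the substrate through its chain ends. A continuous PS bottom layer would lock it all out. Standing layers let both additives touch down, so I expect mostly vertical lamellae through the thickness. It is the cylindrical blends that should lie flat on this brush.

The sample is probably unsuitable, but the evidence is slim and mixed orientation can occur. I will locate q* using lower loadings, then look for ring-free, in-plane GISAXS peaks at its integer multiples. A cross section will reveal any flat layers whose scattering the beamstop hides.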